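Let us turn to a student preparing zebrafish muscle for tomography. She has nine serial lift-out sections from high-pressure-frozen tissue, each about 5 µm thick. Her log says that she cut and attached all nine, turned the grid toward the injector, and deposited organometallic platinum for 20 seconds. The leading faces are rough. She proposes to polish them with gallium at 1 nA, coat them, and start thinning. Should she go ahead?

Remember when polishing and then coating lets us down. It happens when the beam enters a section through a bare top, as it would immediately after slicing. We think the unevenness of that top is transferred to the face as grooves, so the coating forms with holes and the lamella ends up curtained. Turning down the current does not rescue it.

Now look at the order of her log. The platinum went on after cutting, with the tops turned toward the injector. Her beam will enter a protected surface, so her proposal is sound and she needs no extra step.

She sets the grid perpendicular to the beam and polishes at 30 kV and 1 nA. She then returns to about 10°, coats the faces for a minute or so, and works down through the currents to a final thickness of 150–200 nm.

Laboratories do not all get the same results from this preparation, so make the routine checks, as she should. Look for smooth faces after polishing and an intact platinum band in the cryo-TEM.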